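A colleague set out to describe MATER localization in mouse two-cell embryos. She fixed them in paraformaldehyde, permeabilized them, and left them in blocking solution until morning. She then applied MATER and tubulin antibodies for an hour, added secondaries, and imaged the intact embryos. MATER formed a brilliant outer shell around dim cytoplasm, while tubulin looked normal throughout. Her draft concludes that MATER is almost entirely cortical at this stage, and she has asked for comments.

The overnight block puts this conclusion in doubt. After paraformaldehyde fixation, lattice-associated proteins can acquire a spurious shell simply as time passes before staining, whether in buffer or during a long primary incubation. Her short primary came too late to prevent this. Tubulin offers little reassurance because it is much less susceptible.

She should repeat the work in one day with fresh embryos. After half an hour each in 4% paraformaldehyde and 0.5% Triton X-100, with a wash between, blocking needs only three five-minute changes of PBS containing 1% BSA and 0.5% normal serum. The hour of primary at room temperature should follow directly, then washes, an hour of secondary, final washes, and mounting.

Not every laboratory sees this effect, so she should run siblings on her old schedule and compare cortex-to-interior intensity ratios. A stronger shell after the overnight block would implicate the delay.

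A gentle apical gradient may survive and could be real, because lattices are denser there. Paraffin sections or cryosections should support any cortical claim she keeps.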